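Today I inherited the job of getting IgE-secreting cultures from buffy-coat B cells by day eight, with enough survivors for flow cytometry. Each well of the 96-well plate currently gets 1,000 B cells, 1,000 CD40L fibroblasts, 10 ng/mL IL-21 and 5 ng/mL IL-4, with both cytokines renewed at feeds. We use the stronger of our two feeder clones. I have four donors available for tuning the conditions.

My first change will be to use 4,000 of the weaker feeders per well. Maximum stimulation sounds attractive, but IL-4 carries a survival cost in this system, and strong CD40L expression magnifies it. I cannot drop IL-4 and still expect IgE, so numerous weak feeders are the better bet for the first week. IL-4 will go in at seeding, and feeds will contain just IL-21.

That preference comes from limited clone and donor evidence. With three donors, I will randomise replicates of both clones, 1,000 or 4,000 feeders, and 0 or 1 ng/mL IL-4, then measure live B-cell number, viability and IgE at harvest.

At each density I will fit y = b0 + b1·A + b2·B + b12·A·B, where A is IL-4 and B is expression, each coded −1 or +1. With IL-4 present, changing to the strong clone shifts the response by 2(b2 + b12), which I expect to be negative for cell counts.

Then I will titrate IL-4 from 0.1 ng/mL until IgE is sufficient, saving the fourth donor for confirmation.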